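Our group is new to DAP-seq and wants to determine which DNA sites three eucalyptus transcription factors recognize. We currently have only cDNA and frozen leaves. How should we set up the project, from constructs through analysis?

Clone each coding sequence into an SP6 HaloTag vector, verify it, express it in wheat germ extract and check by western. Include tag alone and a proven Arabidopsis factor as controls.

Meanwhile, extract leaf DNA using a sorbitol prewash and CTAB with PVP, since eucalyptus phenolics inhibit library preparation. Shear to 200 bp and ligate adapters. Incubate bead-bound protein with about 100 ng of library for an hour, wash, elute and amplify with indexes. Sequence duplicates and an input library to 20 to 30 million read pairs each.

Map to the closest eucalyptus reference with Bowtie2, call peaks against tag alone with MACS3, and run MEME-ChIP on the top 600 summits. Look for a centered motif in both replicates.

If a factor fails, move the tag, add a likely partner, or try PCR-amplified DNA, which removes methylation.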